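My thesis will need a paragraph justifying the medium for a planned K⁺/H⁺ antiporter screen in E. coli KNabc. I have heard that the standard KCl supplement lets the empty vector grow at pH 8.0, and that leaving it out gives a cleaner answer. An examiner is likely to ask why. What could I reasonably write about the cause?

Most people would first write that potassium powers the host's remaining antiporters. That is only one possibility, and osmolarity or ionic strength could also explain it. I can state the effect firmly: 87 mM KCl permits negative controls to grow at pH 8.0, and compensating with pH 8.5 can lose real positives. That alone justifies my medium. I will offer the causes as possibilities, specify pH 8.0 without added KCl, read beside positive and negative controls at 24 hours, leave nongrowers undecided, and verify hits by measuring transport.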